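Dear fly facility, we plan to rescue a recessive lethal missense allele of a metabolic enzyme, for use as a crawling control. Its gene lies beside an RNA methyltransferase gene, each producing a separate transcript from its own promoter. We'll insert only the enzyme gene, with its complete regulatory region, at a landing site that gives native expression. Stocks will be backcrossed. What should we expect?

Silencing at the insertion is the usual concern, but your site gives native expression.

The other thing to consider is that you're restoring one of two close neighbours. A mutation can lower a second product when both rely on the damaged part. Thus moi^1 roughly halves dTgs1, which is translated from the same RNA, and healthy rescue takes both genes. That route requires a common message. Your genes have separate ones, so the mutant RNA isn't the methyltransferase's source.

Expect viable flies and, if this allele causes the defects, crawling close to wild type. Send us the single-gene construct as designed and do your ordinary rescue comparison. There's no reason to add the neighbour.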